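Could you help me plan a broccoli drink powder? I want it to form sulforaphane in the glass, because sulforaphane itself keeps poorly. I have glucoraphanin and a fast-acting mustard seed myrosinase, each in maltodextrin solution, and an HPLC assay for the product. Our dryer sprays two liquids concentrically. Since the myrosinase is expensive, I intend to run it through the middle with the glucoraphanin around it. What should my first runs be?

Your myrosinase would sit where the droplet stays wet longest, surrounded by a much smaller, more mobile substrate. Glucoraphanin could diffuse inward and react during drying, leaving less to convert in the glass. That is likely to matter more than heat damage. This reasoning comes from garlic's alliinase system, where the penalty is a fifth or more, so verify it for your pair.

1. Make your first batch with glucoraphanin in the inner channel and myrosinase in the outer. Run each feed at 2.5 mL/min in 3% maltodextrin, with the inlet at 120 °C and the outlet no higher than 50 °C.
2. Make a second batch with the channels reversed, in case myrosinase suffers at the droplet surface.
3. Dry each ingredient alone and blend them at the same loadings as your benchmark.
4. Dissolve all three, let conversion finish, and measure sulforaphane. Also measure intact glucoraphanin in powder extracted under enzyme-inactivating conditions, since any surviving early product could disguise premature reaction.
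5. Add fresh myrosinase to any weak sample. Recovery points to insufficient active enzyme, while no recovery points to lost substrate.

Keep everything sealed and dry, because humidity can also start the reaction.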